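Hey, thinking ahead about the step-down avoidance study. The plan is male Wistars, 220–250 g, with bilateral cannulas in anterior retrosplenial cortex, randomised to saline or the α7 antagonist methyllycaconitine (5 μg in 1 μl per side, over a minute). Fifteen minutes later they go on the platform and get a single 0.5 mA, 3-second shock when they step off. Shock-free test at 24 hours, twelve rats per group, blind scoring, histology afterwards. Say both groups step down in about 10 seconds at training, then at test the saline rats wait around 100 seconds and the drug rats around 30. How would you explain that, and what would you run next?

My first thought is that the drug is present during the shock, so I have to ask whether the rats simply felt it less. Equal training latencies argue against a gross change in movement or anxiety, but they are recorded before the shock and say nothing about pain. Retrosplenial cortex can modulate nociception, so the idea is fair. Still, a local infusion would have to blunt a clearly aversive three-second shock substantially, with spinal, brainstem and amygdala pathways intact. I think that is less likely than an effect on learning in a region that helps associate places with events.

Next I wonder about selectivity. The infusate is roughly 6 mM, so even after dilution it could block other nicotinic receptors near the tip, and a microlitre can reach neighbouring cortex. That would leave the behavioural result standing, but I would want confirmation before attributing it solely to α7.

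I also consider state dependence, since the rats train with the drug and test without it. That would require a local cortical blockade to create a state distinctive enough to cost most of the avoidance. It is possible, but nothing here favours it over weaker memory formation.

So I would read 30 versus 100 seconds as impaired formation of the avoidance memory, with some learning preserved, probably because α7 signalling supports the glutamate release and calcium-dependent plasticity involved. Pre-training dosing cannot separate acquisition from early consolidation, so I would next infuse drug or saline immediately after training and test at 24 hours. A deficit there would implicate consolidation and could not come from altered shock perception. No deficit would point towards acquisition, and I would then check flinch and jump thresholds and add a group dosed before both sessions. After that, I would try lower doses and local α7 knockdown to confirm the receptor.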